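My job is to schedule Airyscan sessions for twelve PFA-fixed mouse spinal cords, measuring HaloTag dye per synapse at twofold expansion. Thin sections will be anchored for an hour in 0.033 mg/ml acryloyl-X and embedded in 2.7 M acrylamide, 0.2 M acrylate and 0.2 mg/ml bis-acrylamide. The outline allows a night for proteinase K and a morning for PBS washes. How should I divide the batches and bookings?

Before filling the calendar, I notice that its longest step attacks whatever connects the signal to its support. When that connection is cut, a perfectly stable label can simply drift away. Here the connection is the tagged protein, so digestion could make synapses read low. Balancing animals across batches would spread that error around without removing it, and I don't know how large it would be.

Do we need that night at all? In this gel, lightly anchored brain sections can reach about twofold in pure water with no protease or hot SDS. They don't overshoot, probably because of the anchoring, low acrylate and intact tissue together, and PBS would give less expansion. However, other labs see cracks with a different recipe, and cord, with its rim of white matter, may not behave like cortex.

So my first booking is for one unsoftened section. I'll image it, polymerize it for an hour at 37°C, trim it, and give it three 1-hour washes in pure water. Then I'll look for cracks, remeasure landmarks in grey and white matter, and compare background-subtracted fluorescence summed over matched regions. If it doubles evenly and keeps its signal, I'll book balanced batches with one day of preparation each and no digestion.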